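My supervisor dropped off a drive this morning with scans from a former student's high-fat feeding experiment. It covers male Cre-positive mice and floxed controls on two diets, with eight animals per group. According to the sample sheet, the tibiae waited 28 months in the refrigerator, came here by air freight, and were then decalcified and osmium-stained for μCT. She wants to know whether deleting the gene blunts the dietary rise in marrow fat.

What would a low number actually mean here? It could reflect the deletion, or marrow could have escaped through a ruptured proximal wall. Damage concentrated in the fat-fed mutants would imitate protection, while damage in the fat-fed controls could bury it. Checking the distal stain would miss both, since that end usually keeps its fat.

So my first job is to look at the walls. With filenames masked and the cortex brightened, I will page through each bone before drawing contours, calling it ruptured only where a split accompanies absent or leaking marrow.

After uniform thresholding, I need rupture counts for all four groups and regional plots of damaged against intact bones within each. Only intact tibiae go into the main proximal and total tests. Sound distal regions can stay if those plots agree. Should a group have nothing intact, I can offer only lower bounds for its proximal and total fat.

The link to refrigeration and air freight is tentative, so I will record the history but exclude on visible damage.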